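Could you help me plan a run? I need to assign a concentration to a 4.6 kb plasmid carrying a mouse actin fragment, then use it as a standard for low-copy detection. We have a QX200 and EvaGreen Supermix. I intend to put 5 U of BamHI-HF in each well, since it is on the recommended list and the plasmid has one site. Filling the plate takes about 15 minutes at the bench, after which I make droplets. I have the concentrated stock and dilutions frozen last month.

The main change is to establish that BamHI-HF cuts before you make droplets. In this supermix, a quarter of an hour at room temperature can leave most of the plasmid supercoiled. That form can amplify poorly, causing rain and an underestimate. Plan on 15 minutes at 37 °C, and verify it, since the supporting evidence is slim.

First, check on your map that the site lies outside the amplicon.

Next, assemble a pair of 22 µL reactions containing 1× supermix, 5.5 U of BamHI-HF and roughly 140 ng of plasmid. Give one 15 minutes at room temperature and the other 15 minutes at 37 °C. Prepare an uncut control and a conventional digest in the enzyme's buffer too.

Separate all four on agarose. Linear plasmid runs at 4.6 kb, with the supercoiled form ahead of it. Use whichever condition looks like the conventional digest. If neither does, digest separately and dilute into the mix, or test another enzyme. ScaI-HF can work at room temperature if your map allows it, although some circles may remain.

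Then run warmed and unwarmed blanks to make sure the incubation adds no positives.

Replace last month's dilutions as well. Dilute plasmid frozen in ordinary tubes can lose most of its measurable copies over several weeks, and digestion will not bring them back. Remeasure the stock fluorometrically, dilute afresh and use the dilutions within four days.

Finally, for low-copy work, run about 60 blanks containing background DNA. Sort the results in ascending order and take the value at rank 0.95n + 0.5, where n is the number of blanks. This is your limit of blank. Add 1.65 times the pooled standard deviation of low-concentration replicates to approximate the detection limit. Recheck with each supermix lot, because background may differ.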